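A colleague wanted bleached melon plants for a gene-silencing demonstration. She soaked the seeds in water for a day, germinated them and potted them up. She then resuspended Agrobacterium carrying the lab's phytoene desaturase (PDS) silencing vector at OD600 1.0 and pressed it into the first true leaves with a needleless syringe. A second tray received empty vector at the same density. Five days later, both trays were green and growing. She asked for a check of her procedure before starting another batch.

The procedure is reasonable, and she can repeat it at OD600 1.0. That density becomes a concern when germinated seeds lie in the bacterial suspension for many hours. Under those conditions silencing often peaks much lower, around 0.4, and a leaf-strength suspension can forfeit most of the silenced seedlings. Her seeds, however, soaked only in water. The plants first met the bacteria through a syringe applied to a leaf, which is the use for which 1.0 is customary.

For the next batch, she should again calculate the stock volume as the final volume multiplied by 1.0 and divided by the stock OD600, then make up the difference with infiltration buffer. The matched empty-vector tray is worth keeping, because it separates inoculation symptoms from PDS bleaching.

Green plants on day five are no cause for concern. She should watch the newly emerging leaves over the coming weeks and allow a month or more before the demonstration. If she wants to state how strongly the gene is suppressed, she will need RT-qPCR on those leaves.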